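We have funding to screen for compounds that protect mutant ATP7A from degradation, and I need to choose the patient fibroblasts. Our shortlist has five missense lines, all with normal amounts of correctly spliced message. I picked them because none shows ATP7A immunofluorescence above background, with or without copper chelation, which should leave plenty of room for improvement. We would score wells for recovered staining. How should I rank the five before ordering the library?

Blot all five for ATP7A first, with healthy and ATP7A-deleted lysates and a loading control, because some may have no protein shortage to correct. Native ATP7A stains well only when concentrated in one compartment. With intact RNA, your blank lines are more likely to hold dispersed protein than to have degraded it. That expectation rests on limited evidence, so let each blot decide.

Set aside lines with a normal band. They fail to accumulate in the trans-Golgi network and would suit a trafficking project. Screening them for stabilisers could spend the library on the wrong defect.

For lines with a reduced band, grow parallel cultures at 30 °C and 37 °C and compare them on one membrane. Rank highest those that gain protein in the cold, since this supports a folding defect. If no line has a reduced band, find other lines before ordering.

Confirm screening hits by blot as well. Staining could return through relocation alone, and a compound could increase dispersed protein without visibly brightening the well. Neither readout establishes copper transport, which needs a functional test.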